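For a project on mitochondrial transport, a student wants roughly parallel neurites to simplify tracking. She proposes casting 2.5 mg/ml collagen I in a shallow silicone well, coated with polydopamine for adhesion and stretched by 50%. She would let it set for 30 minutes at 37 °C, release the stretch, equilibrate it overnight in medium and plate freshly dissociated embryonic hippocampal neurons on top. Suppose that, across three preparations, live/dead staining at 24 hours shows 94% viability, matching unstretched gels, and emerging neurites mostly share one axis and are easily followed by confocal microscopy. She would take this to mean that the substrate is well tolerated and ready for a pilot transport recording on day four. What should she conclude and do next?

My first worry is the size of that strain. Releasing a 50% stretch shortens the well by a third, which could badly injure neurons attached to it. But these cells arrive the day after release, so they never experience the deformation. Any fluid squeezed from the gel has had a night to equilibrate, and 94% viability in three preparations, matching unstretched gels, gives me no sign of lingering harm.

Could the mechanics fail to provide a useful cue? Compression should turn collagen fibres across the former stretch direction, and it might also wrinkle the surface or detach the gel. She needs only a common axis, though, and she has one. Whether fibres or shallow ridges guide the neurites would matter in a study of guidance, but hardly matters for tracking mitochondria. Deep folds or an overly thick sample would hinder imaging, yet she already follows the neurites easily by confocal microscopy.

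That leaves the gap between day one and day four. Contractile cells such as fibroblasts can reorganise collagen and overwrite its alignment. From general knowledge of hippocampal neurons, I expect much weaker traction, and embryonic preparations usually contain few glia this early. Rapid relaxation of the gel also seems an unlikely problem, because the cue was still working after the overnight wait. Some later wandering or bundling remains possible, but the pilot would reveal that as cheaply as any separate test.

I also wonder whether she is asking too much of a live/dead stain, since intact membranes do not establish normal mitochondrial movement. However, she claims only that the substrate is tolerated and worth recording on. By day four these neurons normally have a distinguishable axon with moving mitochondria, so the recording is sensibly timed and addresses exactly what remains unknown.

None of these doubts gives me a reason to change anything, and I am fairly confident her reading is right. She should conclude that the substrate is well tolerated at 24 hours and aligns neurites usefully, then run the day-four pilot as proposed.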